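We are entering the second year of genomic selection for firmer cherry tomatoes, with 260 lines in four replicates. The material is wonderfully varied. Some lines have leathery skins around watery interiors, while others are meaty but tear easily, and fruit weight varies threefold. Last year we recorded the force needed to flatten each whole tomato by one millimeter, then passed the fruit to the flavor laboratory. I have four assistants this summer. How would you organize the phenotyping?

Your leathery, watery lines and your meaty, fragile ones show that skin and flesh vary separately. A whole-fruit press might give both types the same value, and the spread in size could obscure things further.

Give each tissue its own primary trait. Calibrate all four assistants in a joint session, rating skin by thumb rub from 1 (very fragile) to 9 (very strong) and flesh by gentle squeeze from 1 (very soft) to 9 (very firm). Rate ripe tomatoes the day they are picked, after the machine has measured them, and note who rated each and when. Estimate line means for each trait with line fixed and assistant and date random.

Then make the machine earn its place. Compute heritability as genotypic variance divided by (genotypic variance + residual variance/4), and correlate predictions with withheld line means over roughly 100 random 80:20 partitions. Stop rating only if compression is at least equal on both. The advantage of hand ratings rests on slim strawberry evidence, so your tomatoes need this check.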